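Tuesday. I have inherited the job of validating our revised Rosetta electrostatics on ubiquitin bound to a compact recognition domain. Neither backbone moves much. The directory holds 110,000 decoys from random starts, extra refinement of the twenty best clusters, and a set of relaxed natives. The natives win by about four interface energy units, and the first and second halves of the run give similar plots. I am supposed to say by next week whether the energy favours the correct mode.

What had a chance to beat the native? Only basins that some start happened to approach within roughly 3–4 Å. Those twenty clusters were already found, and both halves could be missing the same deeper funnel. I cannot call this a pass yet.

I need replica exchange, so the partners keep letting go and trying other surfaces. I'll pilot three temperatures, mostly bound through mostly unbound, aiming for a quarter of swaps accepted. Then I'll start four independent low-resolution rigid-body runs, five million unbiased steps each, swapping and saving every thousand. Two get their contact reward capped at −10. All get a harmonic tether beyond the two maximum radii plus 8 Å.

I mustn't cherry-pick by coarse score. Everything below the hottest temperature with interchain score at most +10 gets refined, exactly like my 1,000 native references.

If replicas keep rebinding, runs fill the same funnels, and the native remains clearly deepest, I'll write "provisional pass". A clearly deeper decoy basin means "fail". Anything murkier gets "inconclusive".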